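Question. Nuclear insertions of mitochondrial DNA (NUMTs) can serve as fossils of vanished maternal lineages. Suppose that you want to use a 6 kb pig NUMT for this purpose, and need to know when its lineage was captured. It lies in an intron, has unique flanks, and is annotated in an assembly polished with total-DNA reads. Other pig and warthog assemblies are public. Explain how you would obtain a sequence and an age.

Model answer. An assembled sequence is an inference from many reads. When a single-copy target shares a sample with a very numerous look-alike, reads from the latter may be assigned to the target and determine its bases. Unique neighbouring sequence establishes the location without vouching for the interior.

Here the look-alike is the living pig's mitogenome. The supposed fossil could therefore be partly modern, and an ancient lineage would be mistaken for a close relative of today's.

Pig assemblies can apparently overwrite a NUMT in this way, although the mechanism is inferred. Identity rises from around 90% to 98%, and the age shrinks about fivefold.

I would therefore use the flanks to extract the orthologous locus from independent assemblies, align all copies to the same doubled mitogenome, and compare their identities. Agreement, the usual outcome, supports the sequence. A copy several points above the others should be rebuilt from flank-anchored long reads or amplicons. I would date only the corroborated sequence, omit the control region, and give a range, checking it against presence or absence in the warthog.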